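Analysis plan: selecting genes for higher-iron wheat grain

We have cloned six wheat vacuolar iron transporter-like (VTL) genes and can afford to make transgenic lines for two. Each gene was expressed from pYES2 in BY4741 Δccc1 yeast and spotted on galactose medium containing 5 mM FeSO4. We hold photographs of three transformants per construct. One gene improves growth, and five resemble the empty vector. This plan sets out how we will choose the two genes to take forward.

No gene will be eliminated on the existing photographs. A VTL that rescues Δccc1 in DY150, a W303 derivative, can show no rescue in BY4741, and replicate transformants share that limitation. Evidence for this effect is sparse, so we will check it with our own constructs.

1. We will obtain DY150 Δccc1 and its parent, and retest all six genes.
2. Controls, all in DY150, will be the parent and mutant with empty vector, and the mutant with Arabidopsis VIT1 and, separately, a known complementing VTL if available.
3. Fivefold dilutions will be spotted on uracil-free galactose medium with and without 5 mM FeSO4. A valid run requires growth throughout without added iron, and clear separation of positive controls from the empty-vector mutant on iron.
4. Reproducible growth above that mutant, even if partial, will qualify a gene for the shortlist.
5. Remaining negatives will be examined at lower iron and checked for protein accumulation and localisation.

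Selection will follow this retest. Rescue supports iron removal from the cytosol, but effects on grain iron must be measured in wheat.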